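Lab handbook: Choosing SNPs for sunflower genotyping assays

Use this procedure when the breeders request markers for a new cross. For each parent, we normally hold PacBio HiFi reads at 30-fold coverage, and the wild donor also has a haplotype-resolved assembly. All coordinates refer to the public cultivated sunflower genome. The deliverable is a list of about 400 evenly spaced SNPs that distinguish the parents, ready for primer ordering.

An assay for a nonexistent SNP is wasted, so validate the donor's calls first. Reads from donor DNA missing in the reference can align to related repeats with top mapping quality, even within trusted regions. Ordinary filters therefore pass the resulting false SNPs, which can cost more accuracy than polyploidy does.

1. Establish a truth set. Align each donor haplotype to the reference with minimap2 asm5, or asm20 at high divergence. Retain regions that are one-to-one in both. Check variants against read k-mers, aiming for over 99% support, so assembly errors are not counted as truth.
2. Map reads with minimap2, and run Winnowmap2 for comparison. Despite its repeat-aware design and equal performance in humans, expect Winnowmap2 to score lower in divergent plants. Evidence is limited and our truth set may favor minimap2, so measure the difference.
3. Run GATK HaplotypeCaller at the true ploidy, since diploid-trained callers can miss single-copy alleles in polyploid donors. Discard calls with quality by depth below 2, or below 5 for single-base indels.
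4. Calculate precision P, recall R and F1 = 2PR/(P+R) for each aligner at several depths. Separate SNVs from indels and detection from genotyping, because they fail differently.
5. Inspect the errors. Clustered false SNVs with high recall suggest mismapping. Correct alleles with wrong genotypes indicate dosage uncertainty. Scattered single-copy indels that multiply with depth suggest sequencing artifacts.
6. Simulate donor reads at 10-fold and 30-fold coverage, so their origins are known. Rerun with all reads, then only those with over half their bases from one-to-one regions. Restored precision that no longer declines with depth confirms mismapping, although recall may suffer.
7. If it is confirmed, try a closer reference, stricter masks or a pangenome with similar haplotypes. These remedies are unproven, so benchmark again before ordering primers.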